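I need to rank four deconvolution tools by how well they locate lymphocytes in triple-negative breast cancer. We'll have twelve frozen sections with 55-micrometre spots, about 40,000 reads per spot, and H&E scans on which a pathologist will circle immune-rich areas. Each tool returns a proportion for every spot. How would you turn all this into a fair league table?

Your reference will record where an observer noticed something, and say nothing definite about anywhere else. Reading that silence as absence makes trouble in any evaluation, because a detector that sees more than the observer is charged with an error for each extra discovery.

Here, a tool that finds uncircled lymphocytes could finish below one that shares the pathologist's oversights. The penalty can be large. In theory, with half the positive spots circled, a perfect tool has an average precision of only about 0.5. Nor can you assume that the circles at least capture all the richest areas, since whole dense infiltrates can go unmarked.

So treat every uncircled spot as unverified, and have the disagreements regraded before you rank. From all four tools, pool the uncircled spots predicted above the slide's upper quartile plus 1.5 times its interquartile range. Mix in an equal number of random other spots, along with circled positives. A second pathologist, blind to group and prediction, should grade the shuffled crops as low, middle or high, with the grade that counts as positive agreed beforehand. Candidates that beat the random spots on a one-sided rank-sum test, and resemble the circled ones, point to missed infiltrates.

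Then build the table three times: with the original labels, with reviewed spots corrected, and with disputed spots excluded. If the order changes, report the comparison as unresolved.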